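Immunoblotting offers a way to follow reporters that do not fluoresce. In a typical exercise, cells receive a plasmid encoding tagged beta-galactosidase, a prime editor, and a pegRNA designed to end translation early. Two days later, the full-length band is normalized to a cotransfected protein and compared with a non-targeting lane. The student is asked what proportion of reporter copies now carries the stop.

Band loss tends to exaggerate this proportion. A nickase recruited to a reporter can reduce its protein without altering the DNA sequence, and normal mRNA levels do not rule this out. The non-targeting lane cannot reveal the effect, because nothing is recruited there.

Include a lane from cells given the identical pegRNA and Cas9 H840A lacking reverse transcriptase. Its shortfall against the non-targeting lane measures the background. Then deep-sequence the target from cells harvested in parallel, and take the fraction of aligned reads with precisely the intended edit as the answer.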